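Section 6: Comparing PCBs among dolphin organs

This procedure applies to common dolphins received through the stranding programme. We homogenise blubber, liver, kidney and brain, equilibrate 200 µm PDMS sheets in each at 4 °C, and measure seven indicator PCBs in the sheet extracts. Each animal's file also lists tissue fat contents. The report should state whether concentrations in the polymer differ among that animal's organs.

Each extract combines PCBs from the polymer with PCBs from lipid it absorbed.

1. Weigh every sheet clean and dry, before and after exposure, because its fractional gain, f, estimates that lipid.
2. Never borrow f or infer it from fat content. Organs can differ twofold or more, with brain typically giving half as much as leaner kidney.
3. Report amount/[initial mass × (1 + Kf)] to remove the lipid's share. K is the congener's lipid/PDMS partition coefficient, roughly 23 by default.
4. Include blanks and replicates, since gains are tiny and the organ pattern remains uncertain.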